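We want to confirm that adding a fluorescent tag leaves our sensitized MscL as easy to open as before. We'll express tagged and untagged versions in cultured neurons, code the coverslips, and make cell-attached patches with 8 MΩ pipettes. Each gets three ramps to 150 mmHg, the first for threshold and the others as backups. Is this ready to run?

You are testing for sameness using an initial response from a mechanically supported sensor. If the support sets that response until it gives way, two readings can agree however much the sensors differ.

Both of your constructs sit in membrane that is probably braced by cytoskeleton at first. Even a tag that abolished sensitization could therefore pass as harmless.

Change the ramp schedule before you start. Early, partial MscL responses can have almost the same threshold in sensitized and wild-type channels, and it takes the later full responses to separate them. Allow roughly ten cycles, returning to baseline after each, and don't discard later changes as drift. Sort sweeps without seeing construct or pressure: partial ones are flurries of small events, while full ones are bigger, steadier and close promptly. Compare full thresholds, one average per cell, and include wild type to show that your assay can detect lost sensitivity.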